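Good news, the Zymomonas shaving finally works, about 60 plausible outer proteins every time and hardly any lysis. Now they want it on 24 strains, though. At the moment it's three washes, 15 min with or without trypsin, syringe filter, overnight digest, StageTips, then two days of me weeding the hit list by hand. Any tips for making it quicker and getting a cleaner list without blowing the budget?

I'd move to plates and script the weeding, keeping the digestion conditions that already work.

1. Harvest at matched OD and growth phase. Run three biological replicates on separate days, randomizing strains into manageable batches with your current strain in each.
2. Wash in deep-well plates, and try two washes on the reference strain. Stagger trypsin addition with a multichannel so every well gets 15 minutes.
3. Pellet the cells, then use a low-binding 0.2 µm filter plate. Give the cell-free control supernatants 15 minutes with trypsin before filtering, since intact proteins may stick to filters more than peptides do.
4. Keep the overnight digest, and spin StageTips in a rack adapter.
5. Save on instrument time with 20 to 30 minute gradients, using DIA if available. The full design is 144 runs. If that is too many, screen each strain once with its control, then replicate the interesting ones.
6. Annotate the proteomes once with SignalP, PSORTb and a barrel predictor, grouping orthologues so sequence differences don't look like absences. List known soluble secreted proteins separately, since in motile strains ones such as FlgM can appear only with trypsin and pass as surface hits. Start with fourfold enrichment, two peptides and detection in two of three replicates, tuned against your curated 60. Review only borderline hits.

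Pilot the plate version on three strains first. Track ribosomal proteins, Pdc and AdhB in every sample, because the new strains may lyse more readily.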